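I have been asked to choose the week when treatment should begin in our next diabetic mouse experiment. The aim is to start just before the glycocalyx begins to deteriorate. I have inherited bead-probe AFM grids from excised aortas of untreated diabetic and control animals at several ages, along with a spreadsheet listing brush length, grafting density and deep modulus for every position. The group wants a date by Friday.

My first thought is to find where average length starts falling, but what would that average contain? These surfaces have covered and bare patches, and the fit assigns a length to both. On bare cells it mistakes stiffening with depth for a short brush over a stiff body. A pooled trend would confuse disappearance with shortening, and a median might respond only weakly to early loss. I could pick too late a week.

I need labels first. I will fit two Gaussian components to log length and log deep modulus, restart many times, and use the best fit to assign each curve. The long, soft component counts as covered. Then I will plot two values per mouse against age: the fraction covered, and the geometric mean length of covered sites only.

Coverage can drop while length holds, so treatment should precede whichever departs from controls first.

This classification rests on few animals and no confirming stain. Before naming a week, I will check that the scatter shows two clouds and that the labels map into patches.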